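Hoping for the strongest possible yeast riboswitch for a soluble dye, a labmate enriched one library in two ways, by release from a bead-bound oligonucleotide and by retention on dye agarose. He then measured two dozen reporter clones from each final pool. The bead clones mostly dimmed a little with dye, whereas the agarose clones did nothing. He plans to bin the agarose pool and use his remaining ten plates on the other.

Such results arise because capture selection rewards structural change, while column selection rewards only binding. Yet capture also removes aptamers whose folds hide the docking site, so an exceptional switch might survive only on the agarose. Two dozen clones would almost always miss something present once in several hundred. He should keep that pool and, as soon as bead hits recur, fill his plates with late agarose clones, looking for single strong responders. The payoff is poorly established, so he should confirm any responder in fresh transformants alongside his best bead clone.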